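A normalised result changes when its reference changes, even if the subject stays put. Microbiologists see this when they rate gene switches against a supposedly constant one. A regulatory protein and its chemical trigger can together turn that reference down, by an unknown route, inflating every rating while the cultures grow normally. Healthy-looking data therefore cannot vouch for a denominator, as we often remind users with requests like this.

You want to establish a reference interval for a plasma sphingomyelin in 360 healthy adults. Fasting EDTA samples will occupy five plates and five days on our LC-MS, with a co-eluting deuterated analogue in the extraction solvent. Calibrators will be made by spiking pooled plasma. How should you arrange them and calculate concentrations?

All your values depend on two signals keeping their proportions, and any slippage will be counted as variation among subjects. The analogue is your reference switch, and tidy peaks offer no more assurance than normal growth does. Drift in either direction could shift and widen your interval, so that abnormal results later pass as healthy.

Sphingolipid slopes can drift over days even with an exact deuterated standard. Unlike the microbiologists, we know of no trigger to leave out, so we calibrate locally. Place a full series on each plate, fit it with 1/concentration weighting, and divide each sample's area ratio by the nearest acceptable slope. Provided blanks are negligible, don't subtract the intercept, which includes the pool's own lipid. Include about six pooled controls per plate, and confirm that they show no trend or steps before calculating the interval.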